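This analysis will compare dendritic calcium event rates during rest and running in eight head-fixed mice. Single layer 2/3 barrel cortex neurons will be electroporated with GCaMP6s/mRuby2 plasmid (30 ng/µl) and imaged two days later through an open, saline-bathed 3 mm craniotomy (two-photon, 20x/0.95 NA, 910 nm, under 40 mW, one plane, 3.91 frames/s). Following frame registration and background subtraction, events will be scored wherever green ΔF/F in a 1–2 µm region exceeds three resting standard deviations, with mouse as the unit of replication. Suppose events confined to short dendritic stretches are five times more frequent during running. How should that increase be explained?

Let's follow one dendrite as the mouse starts running. It is about a micrometre thick and sits in a focal plane a few micrometres deep. Posture and vascular pressure change, and with no coverslip or agarose restraining a 3 mm opening, the brain can plausibly move several micrometres vertically. A stretch lying just outside focus slides in, brightens and slides out again. Because dendrites weave through the plane, that brightening is confined to short stretches, just like the events we are counting.

Would our analysis remove it? Registration corrects sideways shifts but cannot recover depth from one plane, and each 256 ms frame can also be distorted internally. Background subtraction doesn't correct the dendrite's own change in focus. Our threshold comes from rest, when movement is smallest, and a shift of a micrometre or two could change brightness by tens of percent. That is enough to cross it repeatedly during running, in all eight mice.

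The dendrite could also be receiving more input, since running brings whisking and arousal. But genuine local calcium entry and a focus shift both pass our green-only criterion, so we can't assign the increase to biology.

We should therefore treat the fivefold increase as most likely dominated by axial motion, with any real component still unmeasured. Fortunately, mRuby2 gives us a test if we record it simultaneously and it is bright enough at 910 nm. Movement should change red and green together, whereas calcium should raise green alone, with a GCaMP6s decay lasting roughly a second. We should run the same detector on red, look for matching negative deflections, reject frames where the structure changes, and rescore green/red ratios against noise measured in each state. Ideally, we would also stabilise the brain under a coverslip and image a small, fast volume. Only an excess surviving those checks supports running-related dendritic signalling.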